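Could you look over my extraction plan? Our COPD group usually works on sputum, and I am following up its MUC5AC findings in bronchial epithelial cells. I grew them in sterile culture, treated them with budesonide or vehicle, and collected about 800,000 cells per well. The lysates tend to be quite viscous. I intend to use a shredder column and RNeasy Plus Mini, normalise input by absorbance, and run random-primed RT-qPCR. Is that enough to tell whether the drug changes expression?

A hasty result would misstate RNA input if the absorbance reading included leftover DNA. That is a real risk with sputum, where bacteria probably survive lysis buffer and their DNA escapes the gDNA eliminator column. Those samples benefit from vortexing with small ceramic beads before the column. Your cells, however, grew in sterile culture, so there are no bacterial walls to break. The viscosity comes from the cells' own DNA and mucins, which ordinary homogenisation handles. Go ahead with your plan.

1. Lyse each well's cells in 350 µL of Buffer RLT Plus, supplemented with reducing agent as the kit directs. Your cell number is well within the kit's capacity.
2. Spin the lysate through the shredder for 2 minutes at full speed. This thins it so that the later columns run freely.
3. Pass it through the gDNA eliminator column and keep the flow-through. The buffer has already released the human DNA, so the column can capture it.
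4. Add one volume of 70% ethanol and load the mixture onto the RNeasy column. Wash once with RW1 and twice with RPE, then elute in 30–50 µL of RNase-free water.
5. Measure concentration and purity by absorbance. If you want a quality score, a standard RNA integrity number is suitable, since there is no bacterial ribosomal RNA to confuse it.
6. Reverse transcribe equal amounts of RNA. Include reactions without reverse transcriptase to check for residual human DNA, and qPCR wells without template to check the reagents.
7. Measure MUC5AC alongside reference genes that stay stable under budesonide. Calculate ΔCt = Ct(target) − Ct(reference), then subtract the vehicle ΔCt from the treated ΔCt to get ΔΔCt. With efficiencies near 100%, the fold change is 2^(−ΔΔCt).

Use independent cultures as your replicates. You need neither bead treatment nor bacterial PCR for this experiment.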